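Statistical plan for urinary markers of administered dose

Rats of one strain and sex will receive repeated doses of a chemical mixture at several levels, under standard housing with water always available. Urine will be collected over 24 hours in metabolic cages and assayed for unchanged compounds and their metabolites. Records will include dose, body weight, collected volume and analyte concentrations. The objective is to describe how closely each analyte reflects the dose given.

The primary measure will be concentration. Amount excreted, calculated as concentration times volume, will be secondary because it may correlate less well with dose for most analytes. This design probably limits dilution differences from the outset, so the error in collected volume can outweigh the benefit. For polar metabolites we anticipate R² gains of several hundredths at best, with some losses. Support for these expectations is limited, and each analyte will be assessed separately.

Volume will first be examined for a dose effect, which would make conversion affect signal as well as noise. Using detected results, dose-group means will be subtracted from log concentration and log volume to give c and v. The residual variance of log amount equals Var(c) + Var(v) + 2Cov(c,v), which is smaller than Var(c) only when the slope of c on v is below −0.5.

Both measures will then be regressed on dose in identical animals. Amount will be preferred only if a within-group bootstrap interval supports a worthwhile R² increase. Rank correlations and adjacent-group separation will also be reported. A moderate fit alone will not be attributed to dilution.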